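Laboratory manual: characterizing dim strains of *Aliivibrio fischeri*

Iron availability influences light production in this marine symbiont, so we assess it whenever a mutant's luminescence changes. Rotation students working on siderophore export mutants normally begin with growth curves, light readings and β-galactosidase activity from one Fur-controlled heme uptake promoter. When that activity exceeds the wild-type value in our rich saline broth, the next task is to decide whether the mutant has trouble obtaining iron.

An export defect can both deprive a cell of iron and stress its envelope with trapped siderophore, and one promoter cannot tell you which has happened. The heme receptor gene *hutA* of *Vibrio cholerae* illustrates this, since the Cpx stress system drives it up in efflux mutants while other Fur targets hold steady. Extra iron turns Cpx off as well, so a successful rescue distinguishes nothing. Do not assume that *A. fischeri* shares this circuit, but work through these checks.

1. Find out which regulators besides Fur act on your promoter, because these inputs vary among species.
2. Assay it alongside three or more Fur targets from unrelated operons, using identically grown cultures. Divide each mutant value by its wild-type value. Give this comparison the greatest weight, since a starved cell should raise the whole set.
3. Follow *cpxP* expression in parallel. An increase reveals Cpx activity, although it does not prove that Cpx drives your fusion.
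4. Remove *cpxR* from both the wild type and the export mutant, and reassay all four strains. This tests the cause directly while controlling for changes in baseline.
5. Treat cultures, including those lacking *cpxR*, with about 130 µM dipyridyl for one hour, with and without equimolar iron, adjusting the dose as needed. A quiet panel means little unless it can respond, and the deletions reveal any chelator effect that runs through Cpx.
6. Grow the strains at low and high iron, with siderophore synthesis intact or disabled. Recovery after synthesis is lost suggests that the retained compound was harming the cells.
7. Write a conclusion that matches the pattern. Several increases that survive loss of CpxR support Fur derepression. One CpxR-dependent increase among unchanged targets gives no evidence of shortage in this broth, but leaves open starvation elsewhere and local iron loss from respiratory proteins.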